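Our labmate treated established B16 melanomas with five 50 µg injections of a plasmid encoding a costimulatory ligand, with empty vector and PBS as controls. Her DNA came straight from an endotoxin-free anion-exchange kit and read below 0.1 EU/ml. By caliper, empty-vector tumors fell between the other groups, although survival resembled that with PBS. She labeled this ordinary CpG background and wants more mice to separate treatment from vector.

Cleaner DNA should come before more mice. Her background may be a co-purified bacterial immunostimulant invisible to the endotoxin test. That would flatter the treatment against PBS while shrinking its advantage over vector, and survival alone can miss it.

She should put both plasmids through three Triton X-114 extractions with endotoxin-free reagents. For each, vortex DNA (0.8 mg/ml in TE, with 0.3 M sodium acetate, pH 5.2) with 0.03 volumes of detergent. Chill on ice for 15 minutes, incubate for ten at 37°C, spin for two at 400 × g, and save the upper layer. Spin at room temperature, because cold remixes the phases. Finish with 0.7 volumes of isopropanol, a cold 70% ethanol wash and resuspension in TE.

The detergent needs three prior equilibrations against ten volumes of pH 8.0 TE (4°C for six hours, 37°C overnight), saving the lower phase.

Since the evidence is slim, she should pilot PBS against extracted and unextracted portions of one vector batch, equal in dose and supercoiling. CpG becomes a leading suspect only if the growth delay survives extraction.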